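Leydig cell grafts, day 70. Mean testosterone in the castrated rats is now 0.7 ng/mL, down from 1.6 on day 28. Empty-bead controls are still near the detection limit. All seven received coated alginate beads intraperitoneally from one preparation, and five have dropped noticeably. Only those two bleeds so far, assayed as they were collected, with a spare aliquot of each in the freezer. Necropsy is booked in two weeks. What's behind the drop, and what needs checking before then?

My best bet is a real loss of graft function from fibrotic overgrowth, but the bleeds were assayed separately, so rule out assay drift first. Run both sets of spare aliquots together, in duplicate, with a control serum. If the gap disappears, it was the assay.

If it holds, these are the candidates:

- Overgrowth starves the cells and is often provoked by exposed polycation coating. Expect opaque, adherent beads covered in macrophages and collagen. Use purer alginate and a better outer alginate layer.
- Hypoxia leaves dead centers in clean beads, especially large or clumped ones. Reduce bead size or cell loading, or try an omental pouch.
- Loss of steroidogenic function leaves live cells with weak 3β-HSD or CYP11A1 staining. That calls for a better cell source, such as one containing progenitors.

This week, if your protocol allows, take a morning bleed for testosterone and LH, give hCG (around 100 IU/kg), and resample two hours later. Single testosterone values fluctuate widely, so a brisk rise is reassuring, while high LH with a flat response supports failure.

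Keep the necropsy date, and have calcium-containing lavage fluid, live/dead stain and medium with and without hCG ready for the retrieved beads. Record recovery, breakage and overgrowth per rat, comparing the five decliners with the other two. Weigh the seminal vesicles and ventral prostate, which reflect sustained androgen exposure. If the beads look chalky or nothing else explains the drop, add a von Kossa stain for mineral. Calcium-gelled alginate sometimes calcifies in vivo, though whether that lowers Leydig cell output is unknown.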